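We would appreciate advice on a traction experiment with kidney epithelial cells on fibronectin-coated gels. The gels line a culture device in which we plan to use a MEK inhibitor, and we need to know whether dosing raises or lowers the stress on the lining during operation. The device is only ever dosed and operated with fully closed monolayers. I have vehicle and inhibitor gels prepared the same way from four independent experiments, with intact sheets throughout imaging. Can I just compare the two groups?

Your device runs only with closed monolayers, and that is the state you measured, so the two-group comparison is right.

Coverage causes trouble when a result from one state is extended to others, or when open and closed fields are mixed. Control traction can fall steeply as a sheet closes while treated cells stay level, which can reverse the apparent drug effect. Your sheets are closed before dosing and remain so. An 80% group would describe a condition the device never meets.

Calculate T = sqrt(mean(tx² + ty²)) for each field, where tx and ty are the traction components, using the same reconstruction settings throughout. Average fields within gels and gels within experiments. Take ln(T_inhibitor / T_vehicle) for each experiment, and calculate the mean and its confidence interval across the four. Exponentiate these to get the fold change and its limits.

Give the absolute stresses too, since those are what the lining bears, and report the result as the inhibitor's effect on traction in closed monolayers.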